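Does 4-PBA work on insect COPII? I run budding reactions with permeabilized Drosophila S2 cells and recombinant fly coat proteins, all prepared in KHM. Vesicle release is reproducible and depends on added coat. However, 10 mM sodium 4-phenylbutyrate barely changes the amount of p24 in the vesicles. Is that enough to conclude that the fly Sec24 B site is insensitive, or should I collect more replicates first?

Best answer: Change the buffer before concluding anything. KHM supplies about 110 mM acetate, which can bind the B-site arginines that recognize carboxylates on export signals and 4-PBA. More replicates won't remove a competitor.

Try 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, confirming that fly membranes still bud. Use chloride for the last cell wash, resuspension and coat stocks, and NaCl for the salt control.

How much acetate matters in budding is uncertain, so test both anions at equal ionic strength, each with and without drug.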